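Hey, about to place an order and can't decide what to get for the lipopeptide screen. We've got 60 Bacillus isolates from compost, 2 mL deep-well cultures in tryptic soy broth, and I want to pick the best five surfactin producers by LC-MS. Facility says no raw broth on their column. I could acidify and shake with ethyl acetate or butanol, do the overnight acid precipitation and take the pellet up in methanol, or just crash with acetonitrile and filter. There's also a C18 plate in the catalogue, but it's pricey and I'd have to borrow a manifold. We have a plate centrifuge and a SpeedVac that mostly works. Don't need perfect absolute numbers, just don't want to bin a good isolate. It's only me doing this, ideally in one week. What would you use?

I'd crash with acetonitrile and skip the C18 plate. Surfactin stays soluble, and fewer steps mean less chance of losing a good isolate.

Spin the cultures, mix 100 µL supernatant with 400 µL acetonitrile, chill for 20 minutes, spin again and filter. Dilute about tenfold in 50% acetonitrile and divert the first minute or two to waste. Order 0.2 µm hydrophilic PTFE filter plates that fit your centrifuge, polypropylene collection plates, solvent-resistant seals and a surfactin standard.

Grow duplicates for about 48 hours, sum the surfactin homologues, and inject a pooled sample every ten or so to catch drift. Freeze spare supernatant and retest your top ten before choosing five.

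Clear this prep with the facility before ordering. If they insist on desalting, use acid precipitation and methanol.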